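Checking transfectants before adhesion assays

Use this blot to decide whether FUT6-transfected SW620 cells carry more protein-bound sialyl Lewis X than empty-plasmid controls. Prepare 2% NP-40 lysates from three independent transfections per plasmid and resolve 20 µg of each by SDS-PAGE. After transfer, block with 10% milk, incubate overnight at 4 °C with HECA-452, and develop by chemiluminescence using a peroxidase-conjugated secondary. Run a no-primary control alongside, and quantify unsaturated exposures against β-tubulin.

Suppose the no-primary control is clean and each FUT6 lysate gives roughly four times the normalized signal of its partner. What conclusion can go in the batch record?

The clean no-primary control excludes signal from the secondary antibody alone, while unsaturated exposures and tubulin normalization make loading an implausible explanation for a consistent fourfold difference.

The remaining question is antigen identity, because HECA-452 recognizes both sialyl Lewis X and sialyl Lewis A. To overturn the conclusion, sialyl Lewis A would have to account for essentially all of the increase. Making it requires α1,4-fucosylation of a type 1 chain, an activity supplied chiefly by FUT3. FUT6 instead adds α1,3-linked fucose to type 2 chains, producing sialyl Lewis X. Any endogenous sialyl Lewis A would contribute to both sets of lanes and tend to understate the relative gain. A large indirect rise in that isomer, with no rise in the enzyme's own product, is very unlikely. Glycolipids are also an unlikely source, since they run near the dye front, away from the resolved proteins.

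The batch record can state: "FUT6-transfected SW620 cells carry more protein-bound sialyl Lewis X than empty-plasmid controls, with approximately fourfold higher HECA-452 signal normalized to β-tubulin in three independent transfections. The no-primary control was negative."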